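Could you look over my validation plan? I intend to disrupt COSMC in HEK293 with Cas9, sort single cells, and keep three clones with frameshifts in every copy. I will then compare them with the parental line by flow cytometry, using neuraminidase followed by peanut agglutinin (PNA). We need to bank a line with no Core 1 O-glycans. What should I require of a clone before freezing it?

Your signal arises when neuraminidase uncovers Core 1 made by C1GALT1 and PNA binds it. COSMC helps that enzyme fold, so its loss sharply lowers staining. However, correctly edited HEK293 cells remain weakly positive because COSMC2, a homolog once taken for a pseudogene, partly substitutes. The remainder is probably authentic Core 1, so frameshifts and a large drop in fluorescence do not meet your requirement.

Add a COSMC2 knockout to your design. Losing both genes abolishes the leftover staining in HEK293. They are very similar, so choose guides and genotyping primers that tell them apart, and confirm each locus separately.

To screen the clones, give them 100 mU/ml neuraminidase for an hour at 37 °C, then stain with 0.2 μg/ml biotinylated PNA and fluorescent streptavidin. Require bright parental cells and a clone that overlaps its no-lectin control. A few fully bright cells suggest unedited contaminants and mean you should reclone.

Freeze the double knockouts that pass, and record their Core 1 as "undetectable by PNA."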